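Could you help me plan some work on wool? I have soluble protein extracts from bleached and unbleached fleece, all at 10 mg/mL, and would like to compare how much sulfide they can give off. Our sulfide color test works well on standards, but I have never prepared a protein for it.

The familiar preparation uses alkali with ascorbate, but that reductant is unnecessary, and in hot NaOH it severely cuts the yield from albumin. Skip it. Bring 0.5 mg of your protein to about 0.2 M trisodium phosphate, 0.12 M SDS and 40 mM zinc acetate, then heat it, capped and shaking, at 95 °C. Run your color test on the washed pellet to compare alkali-labile sulfur. Start with 45 minutes, but as that timing comes from albumin, try shorter and longer incubations to see where wool levels off.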